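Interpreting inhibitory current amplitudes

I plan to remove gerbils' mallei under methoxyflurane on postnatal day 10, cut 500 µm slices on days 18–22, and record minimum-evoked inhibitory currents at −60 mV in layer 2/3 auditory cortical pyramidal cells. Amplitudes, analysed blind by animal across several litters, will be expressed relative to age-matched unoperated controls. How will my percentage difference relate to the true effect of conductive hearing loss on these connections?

Operated pups differ from these controls in anaesthesia and surgery as well as hearing. Early anaesthesia can alter developing inhibition, but the concern is greatest with prolonged or repeated exposure. Malleus removal is a single brief procedure followed by 8–12 days of recovery. To distort the result substantially, it would have to leave a lasting synaptic change comparable to that from continuous sound attenuation throughout the onset of hearing. That is unlikely in pups that feed and gain weight normally, although only a sham group would formally exclude it.

The recording method could also affect the percentage. Dendritic filtering and series resistance reduce measured currents, but similar proportional losses in both groups largely cancel in a ratio. Likewise, whole-cell recording with the same solutions at −60 mV gives a similar chloride driving force. Missing the smallest responses would understate a reduction, but this matters only if many lie near the noise floor.

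The percentage difference should therefore be a reasonable estimate of the true effect of conductive hearing loss, in both direction and approximate size, with no correction needed for surgery. It describes the strength of putative single inhibitory connections onto these cells at days 18–22, rather than the total inhibition each cell receives.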